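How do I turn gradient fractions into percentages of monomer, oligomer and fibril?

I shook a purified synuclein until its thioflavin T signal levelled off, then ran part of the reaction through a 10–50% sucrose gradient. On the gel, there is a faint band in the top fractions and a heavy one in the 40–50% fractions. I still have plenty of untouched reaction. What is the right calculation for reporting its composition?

Best answer: Calling that heavy band fibril could inflate your fibril figure and hide much of your oligomer. Dense synuclein oligomers can reach 50% sucrose alongside fibrils, yet they stay suspended during a short spin in plain buffer.

Resuspend the remaining reaction without sonicating, and save an aliquot. Spin a known volume in sucrose-free reaction buffer at 100,000g for 30 minutes. Divide the supernatant's protein concentration by the aliquot's to get s.

Immediately run the supernatant on a 10–50% step gradient at 113,000g for 4 hours, with fresh monomer, preformed fibrils and unspun reaction in parallel tubes. Quantify all fractions, including the bottom, by SDS-PAGE, correcting for volume and checking recovery. Let m be the share of recovered supernatant protein lying where the monomer control runs. Everything deeper counts as oligomer.

Your percentages are 100(1 − s) for fibril, 100sm for monomer and 100s(1 − m) for oligomer.

Evidence for these dense oligomers comes mainly from one γ-synuclein variant, so check yours by electron microscopy. The pellet should be fibrillar, and the bottom of the supernatant gradient should contain no fibrils.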